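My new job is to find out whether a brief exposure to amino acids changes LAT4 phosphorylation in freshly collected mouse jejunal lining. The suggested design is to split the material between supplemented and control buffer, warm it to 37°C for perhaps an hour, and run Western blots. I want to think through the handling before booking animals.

My first concern is having any intact LAT4 to measure. Scraped mucosa can yield protein too degraded to blot, so I'll use washed villi, which give quantifiable bands.

Once the jejunum is open and cleaned, I'll work at 0–4°C in PBS lacking calcium and magnesium, with protease inhibitors. I'll give 1–2 cm pieces three hard 10-second washes, rotate them for 30 minutes with 2 mM EDTA, and pour off that liquid. Five gentle inversions in 20 mL fresh PBS will give one fraction, and 15 vigorous inversions another. I'll pellet and rinse those containing villi.

The hour of warming has to go. LAT4 degrades in isolated villi too, so I should aim for about 10 minutes at 37°C and never exceed 20. Because I'm treating live villi, phosphatase inhibitors must wait until lysis, when I'll add them alongside protease inhibitors.

I'll blot the membranes, verify the antibodies against knockout tissue, and calculate (phosphorylated LAT4/actin)/(total LAT4/actin). I'm booking the animals for cold villus isolation followed by a 10-minute treatment.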